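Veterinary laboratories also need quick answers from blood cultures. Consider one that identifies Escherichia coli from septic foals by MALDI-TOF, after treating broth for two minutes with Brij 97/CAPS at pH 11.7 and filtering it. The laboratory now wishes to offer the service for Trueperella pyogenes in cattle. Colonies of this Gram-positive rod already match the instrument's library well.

A thick wall does not establish buffer tolerance. Cutibacterium acnes, and often Neisseria meningitidis, can fail here, reportedly because lysed cells escape the filter before extraction. Reports conflict, so test Trueperella itself.

Process seeded bottles containing bovine blood alongside an E. coli control. If identification repeatedly fails, filter equal blood-free suspensions treated with buffer or saline, compare spectra, and divide the retained microscopic count for buffer by that for saline. Loss specific to buffer calls for validated milder lysis or colonies grown from untreated broth.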